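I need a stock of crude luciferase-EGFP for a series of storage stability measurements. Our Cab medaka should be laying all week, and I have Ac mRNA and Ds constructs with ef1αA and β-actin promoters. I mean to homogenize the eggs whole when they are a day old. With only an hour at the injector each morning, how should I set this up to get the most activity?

My product is everything in the egg, so I shouldn't choose the injection site by what best labels the embryo. Habit would send me to the cytoplasm, where my two constructs perform alike. But ef1αA with Ac mRNA gives about 3.5 times the activity per unit of protein when it goes into the yolk. The extra probably comes from protein outside the embryo proper, which my homogenate will include. The β-actin construct gains nothing there, so I'll use ef1αA in the yolk.

First, I'll make one mixture with final concentrations of 10 ng/µL plasmid and 100 ng/µL Ac mRNA. I'll keep the mRNA in, since I can't assume the same gain without it.

Second, I'll collect eggs at the one-cell stage and divide the clutch three ways. One share gets 2–4 nL in the yolk, another gets an equal volume in the cytoplasm, and the rest stay uninjected. I need to write down how many I inject in each group.

Third, everything goes to 28°C. I expect around 70% of the yolk group and 80% of the cytoplasm group to survive, so a few extra deaths won't put me off.

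Fourth, one day after fertilization, I'll lyse the fluorescent eggs whole and process the uninjected ones identically. Green that lies mainly in the yolk is what I should see after injecting there. I won't rank groups by their percentage of green eggs, because that stays high even when yield is low.

Fifth, I'll assay the lysates and calculate each group's total activity. From that I'll subtract the background for the same number of uninjected eggs as I lysed, then divide by the number originally injected. That makes every death count against the yield.

Finally, I'll repeat this on a few clutches. If the yolk wins on activity per injected egg, all my remaining mornings go to yolk injections.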